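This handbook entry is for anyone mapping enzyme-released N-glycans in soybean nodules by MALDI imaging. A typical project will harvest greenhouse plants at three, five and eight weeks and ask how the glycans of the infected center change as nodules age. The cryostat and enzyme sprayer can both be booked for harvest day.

1. Fix the nodules in formalin and embed them in paraffin. Expect dozens of glycans this way and no identifiable ones from fresh-frozen sections, possibly because uncrosslinked glycoproteins wash out.
2. After acidic antigen retrieval, dry the slides with no water exchange and spray PNGase H+. This pairing reveals more compositions than the standard PNGase F procedure.
3. Compare glycan counts and locations in matched frozen and fixed spare nodules first, since outcomes vary among labs.

Put the age series in paraffin unless your frozen sections prove just as good.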